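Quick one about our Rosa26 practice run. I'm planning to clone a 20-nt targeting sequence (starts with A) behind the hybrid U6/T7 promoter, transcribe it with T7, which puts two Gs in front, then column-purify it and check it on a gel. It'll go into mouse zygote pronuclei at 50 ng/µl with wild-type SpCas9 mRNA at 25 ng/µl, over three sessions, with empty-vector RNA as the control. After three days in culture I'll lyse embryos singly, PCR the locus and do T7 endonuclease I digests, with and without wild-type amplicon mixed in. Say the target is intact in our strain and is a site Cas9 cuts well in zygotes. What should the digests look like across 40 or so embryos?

Most of your guide-injected embryos should be positive, probably well over half, with two cleavage bands whose sizes add up to roughly the full amplicon. Empty-vector controls should show only the uncut band, provided the parental alleles match across the amplicon.

The two extra Gs might give you pause, since some guides lose activity with a 5′ extension. However, they sit at the end farthest from the PAM, leave all 20 targeting bases intact, and are generally tolerated by wild-type SpCas9. They matter more with high-fidelity variants. With a good site and these RNA concentrations, I wouldn't redesign.

Many embryos will digest without added wild-type amplicon, because they carry a wild-type and a mutant allele, or several different indels. Band intensities will vary with mosaicism, and some parental band will remain even in fully edited embryos. A few may turn positive only after mixing, which suggests the same indel on both alleles, or one mutant allele plus a deletion that doesn't amplify. Count an embryo as edited if either digest is positive.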